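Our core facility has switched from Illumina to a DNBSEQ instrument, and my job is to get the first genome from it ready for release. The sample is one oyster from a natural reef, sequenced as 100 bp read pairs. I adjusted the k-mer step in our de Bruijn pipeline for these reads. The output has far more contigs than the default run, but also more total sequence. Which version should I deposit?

More sequence need not mean more genome. Whatever machine made the short reads, one small setting change can shatter a heterozygous assembly, adding perhaps half its length in redundant scraps while dropping real sequence. I'll estimate haploid size and heterozygosity from read k-mers, map the reads to both versions, deduplicate, and calculate SNPs per base. Depth should approximate mapped bases over haploid size. Where both measures run low, alleles have probably separated, and where both run high, copies have probably merged. I'll deposit a contiguous version that fits the expectations.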